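Dear Imogen,

A haematologist would expect gently isolated neutrophils to register as neutrophils. Yet isolation makes them release myeloperoxidase, the enzyme by which some analysers identify them, and the paler ones are logged as monocytes.

Mouse microglia offer another surprise. When they develop without the actin regulator Arp2/3, some lose much of their identifying surface protein, CD11b, and can be left out of a sort. Nobody knows why, so these cases share only a pattern: altered cells slip past their usual test.

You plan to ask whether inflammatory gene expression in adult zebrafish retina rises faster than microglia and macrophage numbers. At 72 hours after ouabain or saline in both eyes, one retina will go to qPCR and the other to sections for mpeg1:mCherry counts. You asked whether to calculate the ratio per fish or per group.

Per fish, but attend to the denominator. Your reporter stands where the enzyme and CD11b stood, and your lesion supplies the disturbance. Dark cells will contribute RNA without being counted, inflating the injured ratio, so that extra cells could pass for more active ones.

In acutely lesioned retina, mpeg1:mCherry misses many apparent macrophages, and its near-perfect labelling of controls conceals this. Stain for L-plastin and count every intact nucleus it surrounds, across all layers, to match your RNA sample. Reserve adjacent sections for Mpx and H&E. If neutrophils are scarce and macrophage shapes dominate, use that count in each fish's ratio.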